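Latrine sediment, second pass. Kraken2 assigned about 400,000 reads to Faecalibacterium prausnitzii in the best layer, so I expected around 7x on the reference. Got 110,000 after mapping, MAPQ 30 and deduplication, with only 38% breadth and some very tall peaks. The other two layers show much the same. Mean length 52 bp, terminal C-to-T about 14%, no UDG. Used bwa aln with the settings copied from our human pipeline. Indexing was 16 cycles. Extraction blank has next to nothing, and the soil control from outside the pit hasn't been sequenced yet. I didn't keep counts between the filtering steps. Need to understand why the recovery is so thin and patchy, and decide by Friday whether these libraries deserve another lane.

Most likely your reads come from several Faecalibacterium species and relatives, and only some fit that reference. Kraken2 can assign a read from one short match, and the name F. prausnitzii has covered several divergent species. I'd hold the lane until you've remapped and checked complexity.

Your 110,000 reads give about 1.8x, which should cover over 80% of the genome if evenly spread. Getting 38% suggests reference mismatch, with the peaks probably being rRNA, conserved genes or mobile elements attracting other taxa. Check their annotations, BLAST a few dozen reads and mask those regions. Then map competitively to one genome per Faecalibacterium species, clustered at 95% average nucleotide identity (ANI) and including ancient MAGs and those from non-industrial populations, plus other gut genera. Inspect breadth before MAPQ filtering too, because shared reads will score low.

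Next, your settings may be too strict. Default seeding and mismatch limits lose damaged, divergent reads, so use -l 1024 -n 0.01 and compare MAPQ 25 with 30. If those are already your settings, try Bowtie2 with --very-sensitive-local as a diagnostic.

Third, 16 cycles could mean many duplicates, which Kraken2 counts. That would explain thin recovery, though not the patchiness.

To separate these today, rerun the best layer and use samtools flagstat after mapping, filtering and deduplication. Few reads mapping implicates the reference or settings, a big MAPQ loss suggests repeats or marginal alignments, and a big deduplication loss means low complexity. Run preseq on the BAM before deduplication.

Buy the lane if a better reference gives even coverage and preseq predicts enough unique reads for your aim, roughly 5-10x for strain work. Even then, an unnamed relative can map well, so keep the species label provisional until you have the depth to assemble and check ANI. If duplication is above about 50% and the curve is flattening, make new libraries with qPCR-chosen cycle numbers. If complexity is good but nothing fits, try MEGAHIT assembly, and sequence more only if assembly or community analysis justifies it.

The damage and clean blank support ancient DNA. Include the soil control in whichever run comes next, since soil DNA can be damaged too.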